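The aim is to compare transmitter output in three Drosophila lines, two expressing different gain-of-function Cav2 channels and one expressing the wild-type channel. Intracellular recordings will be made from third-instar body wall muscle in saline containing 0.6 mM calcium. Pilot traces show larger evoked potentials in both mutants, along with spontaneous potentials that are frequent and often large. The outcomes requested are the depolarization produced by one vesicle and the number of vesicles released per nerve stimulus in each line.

Quantal size, q, will come from evoked responses under conditions of rare release. Spontaneous events at hyperexcitable junctions probably include multivesicular release, so dividing by their mean can halve the apparent output. Tetrodotoxin and calcium-free saline eliminate giant events without reliably restoring the remainder to single-vesicle size, and medians also stay high.

**Recording.** The mean evoked amplitude, V, will first be measured in 0.6 mM calcium. With no tetrodotoxin present, calcium will then be reduced to about 0.14 mM and adjusted until roughly 80% of stimuli fail. Each of the three lines will be titrated separately, and the mutants may require 0.1 mM or less. The failure rate is the essential criterion, because at 80% Poisson statistics predict that about nine successes in ten are single vesicles.

Several hundred stimuli will be delivered to obtain about 100 successes. Stimulus strength will stay well above threshold, and only responses at the expected latency will count. Resting potential and input resistance must be comparable in both salines for a recording to be included.

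**Calculation.** The center of the first histogram peak above the failures will define q. Output in 0.6 mM calcium will be m = V/[q(1 − V/D)], where D is reversal potential minus resting potential. This approximately corrects for nonlinear summation. The quantity m_low = ln(trials/failures) will describe the low-calcium condition only.

**Validation.** A further reduction in calcium should increase failures and thin out large responses while leaving the first peak in place. The mean low-calcium response, including failures as zeros, divided by m_low should be close to q. An excess will be taken to suggest that release is not independent.

**Interpretation.** Evidence for multivesicular minis is indirect, and a normal q will not be assumed for either mutant. Enlarged minis with a first peak matching control minis will favor multivesicular release. A persistently shifted peak will suggest larger quanta.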